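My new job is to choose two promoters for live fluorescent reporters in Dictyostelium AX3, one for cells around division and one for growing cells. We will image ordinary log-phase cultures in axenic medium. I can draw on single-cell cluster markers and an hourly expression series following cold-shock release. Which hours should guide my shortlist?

The first division tempts me because it is sharpest, but my reporters must work in unsynchronized cells. Their cytokinesis markers are enriched for genes peaking at 5–7 h, before the second division, while their growth markers match about 3 h. I need each candidate's whole trace beside division counts, to see which divisions it precedes. I can't yet say these windows yield the best promoters. I'll shortlist cytokinesis markers from 5–7 h and growth markers from 3 h, then keep those whose signal agrees with PCNA staging and time since division.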